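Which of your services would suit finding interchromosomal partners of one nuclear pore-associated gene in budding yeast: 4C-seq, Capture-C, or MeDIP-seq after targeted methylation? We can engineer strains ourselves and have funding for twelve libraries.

I'd choose MeDIP-seq after targeted methylation, since you can engineer strains. Marks accumulate in living cells, which helps reveal transient interchromosomal contacts that ligation methods can miss.

1. Insert a LacO array near your gene, avoiding promoters and known positioning elements. A reasonable starting point is 7 to 9 kb from the nearest pore attachment site (check Mlp1 peaks on both sides). Within about 3 kb you can miss most partners, probably because anchored chromatin moves little. Express inducible LacI-M.CviPI, and build a matched strain without the array to measure background methylation.

2. Confirm that the tagged gene still expresses normally and localizes to the nuclear periphery, because the array can disturb both.

3. Before sequencing, choose an induction time by MeDIP-qPCR, looking for strong enrichment beside the array over the control.

4. Spend the twelve libraries on both strains, in activating and repressing conditions, with three biological replicates each. If the gene is constitutively at the pore, replace the second condition with a mutant that disrupts its targeting.

Choose 4C-seq instead if the array perturbs the gene or you need snapshots of a rapid response. It suits a single native viewpoint, although weak trans contacts can be hard to distinguish from background. Capture-C becomes more attractive if you expect to add several viewpoints, and it allows PCR duplicates to be removed.

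Whichever you use, be cautious about hits explained by centromere or telomere clustering, and reserve some funds to confirm your best partners by two-color microscopy.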